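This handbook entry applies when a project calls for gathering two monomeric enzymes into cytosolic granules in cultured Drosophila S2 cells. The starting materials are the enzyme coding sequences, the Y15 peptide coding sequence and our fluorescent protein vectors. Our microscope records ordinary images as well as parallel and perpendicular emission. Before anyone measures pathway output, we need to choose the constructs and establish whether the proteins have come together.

1. **Put Y15 first.** Build start, Y15, short glycine linker, protein, stop. Simply appending the tag leaves it at the extreme C-terminus, where it can assemble poorly. If the N-terminus must stay free, build start, protein, linker, Y15, HA, stop. Keep HA even if you never stain for it, since other tails may not substitute.

2. **Test the layout.** The rule has slim support, comes from mammalian cells and has no known mechanism. Compare both layouts with the tail-free version at matched expression in S2 cells.

3. **Supply an oligomeric scaffold.** Visible puncta appear to need the cargo's own oligomerization. Co-express tagged tetrameric Azami-Green with the tagged enzymes.

4. **Retain all fifteen residues.** Thirteen need high expression to give puncta, and eleven or fewer remain diffuse.

5. **Check localization.** Add a nuclear export signal if granules collect in the nucleus, as tagged superfolder GFP tends to do.

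6. **Prepare controls.** Untagged protein sets the baseline. A tag with a central proline substitution tests dependence on the β-strand.

7. **Measure anisotropy.** Subtract untransfected-cell background from each channel, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects detector bias. Energy transfer between clustered fluorophores lowers r, by roughly half for a working superfolder GFP fusion.

8. **Read images alongside r.** Diffuse signal with low r suggests clusters too small to resolve. Diffuse signal with unchanged r suggests failed assembly, so inspect tag position and expression first.

9. **Confirm biochemically.** Pellet lysates, expecting controls to stay mostly soluble, or co-precipitate differently labeled fusions. Probe for each enzyme, because scaffold fluorescence alone cannot show recruitment.

10. **Plan for lasting granules.** They are solid-like and barely recover after photobleaching, which rules out reversible switches and liquid condensate models.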